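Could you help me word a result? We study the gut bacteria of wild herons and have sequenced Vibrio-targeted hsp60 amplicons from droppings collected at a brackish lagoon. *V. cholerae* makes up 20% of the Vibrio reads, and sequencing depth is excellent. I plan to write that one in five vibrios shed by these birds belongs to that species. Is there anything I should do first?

Your percentage counts PCR products, which *V. cholerae* and *V. vulnificus* tend to oversupply. Their hsp60 copy on each chromosome may contribute, as may primer affinity, and depth fixes neither. Write "20% of reads, probably overstating cell share about twofold." That factor has narrow support and could change or reverse under your protocol.

For a defensible cell estimate, process evenly mixed, counted cells of your main species alongside the droppings. Divide each field share by that species' read-to-cell share ratio in the mixture, then renormalize. Check that this also recovers a known uneven mixture.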